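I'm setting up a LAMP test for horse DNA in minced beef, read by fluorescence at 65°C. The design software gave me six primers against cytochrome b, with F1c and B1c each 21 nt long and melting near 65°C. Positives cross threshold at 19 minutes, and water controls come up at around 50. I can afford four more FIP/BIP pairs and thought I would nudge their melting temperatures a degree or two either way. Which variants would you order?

F1c and B1c form stems by folding back onto their own strand, so a two-strand Tm probably understates their stability. Much shorter stems often run faster or cleaner, and small nudges around 65°C would never reach them.

Trim both segments together from their 5′ ends, leaving F2, B2 and the other primers alone. Calculate each stem's nearest-neighbor Tm by itself, and order pairs near 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C. Allow extra bases where the gene is AT-rich, and check the complete primers strictly for dimers.

Run every pair for 90 minutes with replicate horse DNA and water controls. Grade each by its worst water control: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification before then. Keep the fastest pair in the cleanest grade, or change target site if none is clean.

These ranges rest on limited evidence, and the effect on detection limit is unsettled. Confirm your choice with about 20 negatives and a dilution series in beef extract.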